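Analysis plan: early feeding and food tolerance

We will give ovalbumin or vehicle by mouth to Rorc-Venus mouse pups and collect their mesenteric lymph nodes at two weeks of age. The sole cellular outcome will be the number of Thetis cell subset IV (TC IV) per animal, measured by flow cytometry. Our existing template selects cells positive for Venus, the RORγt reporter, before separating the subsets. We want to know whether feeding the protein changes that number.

Selecting Venus-positive cells first causes an undercount when the target is all of subset I (TC I). In these nodes at this age, about 40–50% of TC I lack the signal, so their total calls for a lineage-negative, MHC class II-high, NCAM1-positive gate with no RORγt requirement.

Our only outcome is TC IV, however, and subsets II–IV are nearly all RORγt-positive. The reporter therefore captures the population we need. We will apply the existing template unchanged, identify TC IV within the Venus gate, and compare numbers per pup between the feeding groups.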